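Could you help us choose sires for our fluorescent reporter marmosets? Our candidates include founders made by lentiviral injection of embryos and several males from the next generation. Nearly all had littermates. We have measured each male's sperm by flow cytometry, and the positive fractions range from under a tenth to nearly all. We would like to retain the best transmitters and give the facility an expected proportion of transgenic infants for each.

Set the percentages aside, as they mostly reflect how far a single peak has shifted across your gate. A low-scoring founder can transmit, while a non-carrier with a transgenic littermate may score around a third. Support for that false positive is limited, so let each animal's DNA decide.

First, establish carriage with two PCRs. Test sperm DNA against known positives and negatives. Also test skin fibroblasts, with a host-gene control, after freezing, thawing and at least five days of reculture. This depletes blood-derived cells, which can originate from a littermate. Treated cultures from females with male co-twins should have no SRY signal.

Second, retain males positive in both tests. Expect nothing from double negatives, and retest ambiguous males using purified sperm.

Third, estimate transmission. For a male with n inherited, unlinked, hemizygous insertions, the fraction of offspring receiving at least one is 1 − 0.5^n. Your founders may be mosaic and need test breeding.

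Finally, check those estimates by genotyping the infants with the same fibroblast procedure, and assess expression separately in your target tissue.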